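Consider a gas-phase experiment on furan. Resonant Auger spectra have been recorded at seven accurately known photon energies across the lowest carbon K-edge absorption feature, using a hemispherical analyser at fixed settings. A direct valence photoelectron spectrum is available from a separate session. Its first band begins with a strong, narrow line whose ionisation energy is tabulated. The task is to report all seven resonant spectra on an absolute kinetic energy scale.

The reference should be the valence band whose vibrational envelope changes least on resonance. Sharpness in the direct spectrum does not establish which band that is.

During resonant Auger decay, the nuclei move in the core-excited state before the electron leaves, redistributing intensity among the ion's vibrational levels. Excitation of equivalent carbons can also break symmetry and activate new modes. The narrow origin keeps its binding energy but may become unidentifiable, even at high resolution. Mistaking a vibrationally excited peak for it makes kinetic energies too high, by roughly one to a few tenths of an eV for typical spacings. Aligning leading edges or fitting the direct spacings is unreliable because edges and progressions change too.

Proceed as follows.

1. Calibrate the direct spectrum on its adiabatic origin.
2. Match the resolutions and overlay every isolated participator (one-hole) band on its direct counterpart at all seven photon energies, letting height and offset vary.
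3. Select the least altered band that retains a recognisable peak. Confirm that it stays measurable, since orbitals with little density on the excited atom give weak participator bands.
4. Read that same peak's binding energy, BE_ref, from the direct spectrum. Use an adiabatic value only if origin and peak coincide.
5. Measure its position, KE_ref, in each resonant spectrum and add Δ = (hν − BE_ref) − KE_ref to the entire kinetic energy axis.

Now plot Δ against photon energy. If it follows the absorption profile, suspect a moving reference. Check also that distorted bands show no signal below their adiabatic binding energies beyond broadening and hot bands. The uncertainty should include the precision of BE_ref and residual shape changes.

Evidence for this approach is limited and qualitative, so repeat the overlays for each molecule and edge. An origin that stays clearly identifiable remains valid. If no band is stable, use a calibrant gas or off-resonance spectra taken with identical analyser settings.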